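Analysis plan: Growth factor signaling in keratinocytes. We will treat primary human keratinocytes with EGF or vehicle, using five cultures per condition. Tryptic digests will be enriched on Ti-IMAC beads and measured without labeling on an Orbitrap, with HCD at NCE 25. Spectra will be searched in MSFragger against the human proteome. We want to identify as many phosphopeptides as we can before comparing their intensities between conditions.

The usual choice is a hybrid search, with phosphate as both a variable modification and a labile mass offset, and its flaw is that it gives up matches at high collision energy. In human Orbitrap HCD data at NCE 35–37, where much of the phosphate is lost, searching with offsets alone yields about 15% more label-free matches.

Our label-free samples will be fragmented at NCE 25. At that energy, hybrid ties with the fully labile search and modestly beats variable modifications alone. Dropping variable phosphate would gain us nothing, so we will keep the hybrid search.

We will allow phosphate on S, T and Y as a variable modification and as a labile offset of 79.96633 Da. Delta mass localization will be enabled, with a fragment remainder of −18.01056 Da and neutral loss removal on. Matches will be validated with Percolator and filtered to 1% FDR, and sites will be localized with PTMProphet. All ten runs will go through this one workflow and on to the comparison of EGF with vehicle.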